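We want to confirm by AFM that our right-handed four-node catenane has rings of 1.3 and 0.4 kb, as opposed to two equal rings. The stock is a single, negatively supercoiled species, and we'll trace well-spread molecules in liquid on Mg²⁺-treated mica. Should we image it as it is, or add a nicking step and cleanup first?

Flattening a strained, interlocked object can make its shape a poor guide to its strain. With catenanes like the one you expect, nicked molecules cluster more than supercoiled ones, probably because the link induces a positive loop that negative supercoiling resists. Anyone reading openness as relaxation would be misled.

You, however, are asking only about length. Folding may change how many molecules you can trace, but it can't move DNA from one ring to the other, and in a single species the traceable molecules have the same ring sizes as the rest.

Image the stock as it is, at 0.5–1 nm per pixel. A length ratio near three to one will be easy to distinguish from equal rings.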